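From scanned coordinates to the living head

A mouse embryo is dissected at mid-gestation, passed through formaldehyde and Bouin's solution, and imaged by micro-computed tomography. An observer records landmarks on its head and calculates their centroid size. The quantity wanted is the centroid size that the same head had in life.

Fixation multiplies distances by a retained fraction, r, that depends on the fixative. Assuming uniform contraction, each landmark's distance d from the centroid becomes rd, so measured size = √Σ(rd)² = r × fresh size.

Bouin's removes roughly a quarter, more than the often assumed 10–20%, giving fresh size ≈ measured size ÷ 0.735. Formaldehyde–glutaraldehyde removes only around 2–8%, but r says nothing about shape, which scanning in air can still alter.

Evidence is sparse and inconsistent across laboratories, so verify r by measuring your own embryos before and after processing.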